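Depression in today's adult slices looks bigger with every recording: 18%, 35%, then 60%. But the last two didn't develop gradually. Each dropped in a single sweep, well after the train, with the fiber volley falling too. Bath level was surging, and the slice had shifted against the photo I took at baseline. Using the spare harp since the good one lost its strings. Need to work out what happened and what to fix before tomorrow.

The slice almost certainly moved under my electrodes. A single-sweep drop long after the train, a smaller fiber volley and a shift against the photo all point to the surging bath dragging it under a poorly fitting harp. I'll exclude the 35% and 60% recordings as mechanical failures, and keep the 18% only if its volley and position held steady.

The surging comes first. The likeliest cause is suction alternately catching and losing the surface, so I'll clean the outlet, reset its height and use a beveled tip that sips air and fluid continuously. If that doesn't settle it, I'll check for inlet bubbles and worn pump tubing, and confirm about 2 to 3 mL/min. Gravity feed is the fallback.

Next I'll check that the spare harp sits flat, with taut strings that actually touch the slice. If it doesn't, I'll restring the good one tonight with single nylon strands and a little cyanoacrylate, let it cure overnight and rinse it well. Small platinum wire weights would do in the meantime.

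Before inducing anything tomorrow, I'll run a spare slice for 30 to 40 minutes, with photos at both ends and a mark at the bath level. Movement despite a steady level would implicate the harp. Once position, volley and slope all hold, I can start again.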